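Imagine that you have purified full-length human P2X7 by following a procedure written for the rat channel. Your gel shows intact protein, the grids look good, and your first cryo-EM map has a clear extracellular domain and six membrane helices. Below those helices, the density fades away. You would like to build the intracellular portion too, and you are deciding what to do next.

How much of human P2X7 you see depends on how much sterol you supplied during extraction. Rodent receptors manage with 8 mM cholesteryl hemisuccinate, or CHS. Give the human protein that amount, and its cytoplasmic domains can fade while everything else reconstructs. So before you call them flexible or collect more movies, extract fresh membranes in 40 mM dodecyl maltoside with about 17 mM CHS. We don't know the minimum required, so check your result. Classify both datasets in 3D, and compare the share of particles showing the whole receptor.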